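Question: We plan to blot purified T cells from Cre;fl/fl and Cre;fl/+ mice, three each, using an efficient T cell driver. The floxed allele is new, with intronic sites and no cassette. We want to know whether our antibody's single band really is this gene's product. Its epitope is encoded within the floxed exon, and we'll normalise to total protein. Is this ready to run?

Best answer: People will warn that a truncated product might still bind, but deletion removes your epitope.

More interesting is that your groups differ in engineering as well as deletion, so anything the engineering does gets attributed to Cre. Floxed alleles can yield almost no protein without Cre, even when intronic, cassette-free and normal by qPCR. A defect of the whole mouse then looks local. That's why these two genotypes can't establish where a gene is needed until Cre-negative homozygotes are checked for protein and phenotype.

You, however, are asking whether a band depends on the gene. Your allele might well be impaired already, but protein lost through the insertions and protein lost through excision are the same protein. Either route gives you a negative sample.

Run it as planned, with equal loading on one membrane, and look for a band present in Cre;fl/+ and missing from Cre;fl/fl.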